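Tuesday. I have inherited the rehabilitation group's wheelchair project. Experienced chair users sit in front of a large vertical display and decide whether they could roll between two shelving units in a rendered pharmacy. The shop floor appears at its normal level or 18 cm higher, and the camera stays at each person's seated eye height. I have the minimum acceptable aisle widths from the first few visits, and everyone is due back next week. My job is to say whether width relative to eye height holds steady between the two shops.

My first thought was to subtract 18 cm and divide. But that assumes these people feel their eyes to be level with the vanishing point in both shops. In displayed scenes, experienced height can be off by something like a quarter in either direction, so I can't borrow a correction. Worse for my comparison, apparent eye level can follow the floor up, absorbing perhaps a quarter to a half of the rise. I could end up blaming their judgments for my denominator.

So I need a measured height from each person in each shop. Next week I'll repeat the aisle trials and add an adjustment task straight afterwards, keeping the chair, cushion, posture and screen position the same. I'll hold the aisle at 90 cm and ask them to slide a thin horizontal line to where their eye level seems to be. Ten settings per shop should do, five descending from the top and five ascending from the bottom, with the shops shuffled. An empty screen will tell me whether someone just tends to aim high or low.

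For each mean setting, I'll take its screen height h above the foot of the shelves at the aisle entrance. I must use the foot as drawn in that condition, since it moves. Then H = hD/d, with D the simulated entrance distance and d the viewing distance. Offset from the vanishing point gets its own column, as a higher line can still be closer to the floor.

Next I'll divide each minimum width by its H, and also by geometric height, using centimetres throughout. I want paired differences and confidence intervals for both ratios. I'll also divide percentage change in width by percentage change in each height, where full scaling would give one.

Both versions go in my report. The case for subjective scaling is slight, and these users may also be judging size from the floor tiles.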